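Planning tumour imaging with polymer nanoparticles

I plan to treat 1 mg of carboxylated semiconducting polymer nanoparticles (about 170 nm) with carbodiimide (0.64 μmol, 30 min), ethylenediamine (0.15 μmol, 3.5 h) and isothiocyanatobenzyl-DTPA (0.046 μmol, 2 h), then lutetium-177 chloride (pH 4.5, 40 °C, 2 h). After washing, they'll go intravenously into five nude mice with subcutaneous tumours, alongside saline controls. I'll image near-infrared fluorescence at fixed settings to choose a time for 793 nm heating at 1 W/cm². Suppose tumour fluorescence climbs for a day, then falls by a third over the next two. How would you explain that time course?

The most likely explanation is that particles accumulate in the tumour for about a day, after which slow loss outweighs delivery. About 24 hours is therefore the sensible time for heating.

Particles of this size leak gradually through permeable tumour vessels and are retained because lymphatic drainage is poor. Meanwhile, the liver and spleen remove them from the blood. As that supply runs down, the signal from blood within the tumour fades, some particles wash out or are carried away by phagocytes, and tumour growth dilutes the rest. Together these can readily produce a fall of a third over two days.

Could the particles simply be dimming? Semiconducting polymers are generally photostable, and a few imaging exposures deliver little light compared with the heating laser, so bleaching on that scale is unlikely. The fluorescence comes from the polymer itself, so neither lutetium-177 decay nor loss of the metal would explain the decline. With fixed settings and saline controls defining background, the curve is a reasonable guide to relative particle levels.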